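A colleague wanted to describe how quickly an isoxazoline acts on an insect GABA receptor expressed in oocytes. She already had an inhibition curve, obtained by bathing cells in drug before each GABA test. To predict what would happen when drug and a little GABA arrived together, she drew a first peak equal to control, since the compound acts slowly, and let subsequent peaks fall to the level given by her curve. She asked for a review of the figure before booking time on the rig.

The figure assumes that a slow antagonist can only leave the first peak alone or reduce it. An allosteric antagonist can also increase current on first contact. When 100 nM lotilaner and 1 μM GABA reach unexposed Drosophila RDL receptors together, expect a first peak near 130% of control, sagging to slightly above control at 30 seconds. Only later peaks are inhibited, to about 70%. A preincubation curve would predict roughly 30% remaining, so it misses the overshoot and overstates early block.

She should measure onset directly, as follows.

1. Determine the GABA concentration-response curve and choose about EC10 or below, which limits desensitization and leaves room for an increase.
2. Take a cell that has never met the drug, since first contact happens only once. Establish a stable baseline with five 30-second GABA pulses at one-minute intervals.
3. Apply drug and GABA simultaneously for two to five pulses on that schedule.
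4. Express both peak and end-of-pulse current as 100 × test current / corresponding current in the last control pulse. Keep every pulse separate, because averaging can cancel an early increase against later inhibition.
5. Repeat with an open-channel blocker such as fipronil, which should inhibit during the first pulse, and with the inactive enantiomer, which should stay within about 10% of control. Check chiral purity, as traces of active compound matter at high doses.
6. Measure potency in other cells, preincubating for about 75 seconds per concentration and testing with GABA near EC50.

Evidence for the overshoot is limited to lotilaner on the fly receptor at that pair of concentrations. If those are her conditions, she should redraw the figure. Otherwise, she should leave the direction of the first response open until she has recorded it.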